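When two routes lead to one measured result, the result can persist after one route fails, and the wrong route gets the credit.

Bacteria engineered to insert phosphoserine at a stop codon illustrate this. In strains lacking the termination factor RF1, failed insertion lets an ordinary amino acid in instead. Full-length protein stays plentiful even when most of it lacks phosphate.

Likewise, a fragment of the protein Alix grips its partner Gag at two sites. A mutation can break one contact while the other still pulls Gag out of a cell extract, so binding appears unharmed.

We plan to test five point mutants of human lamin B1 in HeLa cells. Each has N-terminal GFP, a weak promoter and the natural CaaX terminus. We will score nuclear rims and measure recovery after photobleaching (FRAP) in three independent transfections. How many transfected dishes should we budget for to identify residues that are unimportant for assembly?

The count depends on whether anything besides assembly yields these readings.

| Case | Route at risk | Other route | Reading |
|---|---|---|---|
| Bacteria | Phosphoserine insertion | Misreading | Yield |
| Alix | One contact | Second contact | Pull-down |
| Lamin | Polymerization | Farnesylated CaaX gripping membrane | Rim, slow recovery |

Eighteen dishes could thus give a reproducible false negative.

In fly lamin, the farnesyl anchor can hide an assembly or import defect from both assays. For human B1 this is a suspicion to test. As with Alix, disable the other contact: make wild type and all five mutants with and without a CaaX cysteine-to-serine change. Twelve constructs in triplicate need 36 dishes. Score about 200 cells per construct at 24 and 48 hours, and compare mutants with wild type within each background before calling any residue unimportant.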